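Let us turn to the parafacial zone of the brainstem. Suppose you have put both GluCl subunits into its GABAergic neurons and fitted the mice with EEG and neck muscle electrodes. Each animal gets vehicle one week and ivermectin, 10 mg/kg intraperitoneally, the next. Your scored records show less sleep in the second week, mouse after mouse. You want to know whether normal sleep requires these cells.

The customary analysis is a paired test against vehicle, and it cannot separate silencing from the drug's other actions. At this dose, ivermectin can keep ordinary mice awake at the expense of NREM and REM sleep, and it can do so very consistently. So far, you can say nothing about the cells.

Make control mice with the β subunit alone, which cannot form a working channel. Record a baseline day, give 5 mg/kg, and record at least two more days. Require confidence intervals tight enough to exclude an effect of the size you care about. Then confirm that this dose suppresses your neurons in mice with both subunits. Why five? Ten can disturb sleep, while two and a half may do nothing to it even with the complete channel. The evidence for those boundaries is slim, which is why you check.

Now give both groups vehicle and then ivermectin at matching circadian times, and follow four days, keeping light and dark apart. Subtract the controls' change from the experimental group's change. That group × treatment interaction is your test of the neurons.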